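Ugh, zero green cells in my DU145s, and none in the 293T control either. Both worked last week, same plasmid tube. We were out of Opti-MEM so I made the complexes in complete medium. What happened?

The complete medium is almost certainly the culprit. With Lipofectamine-type reagents, serum proteins interfere with the lipid and DNA coming together, although serum is fine once the complexes have formed.

Repeat with plain DMEM or RPMI, without serum or antibiotics, in place of Opti-MEM. Dilute the DNA and reagent separately at your usual amounts, combine them, wait 10 to 15 minutes, and add the mix to cells in complete medium. The 293Ts should be green by the next day.

If they're still dark, check the microscope with a known fluorescent sample, then try a borrowed tube of reagent in case yours was frozen or left out. If you use Lipofectamine 3000, make sure the P3000 goes in with the DNA.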